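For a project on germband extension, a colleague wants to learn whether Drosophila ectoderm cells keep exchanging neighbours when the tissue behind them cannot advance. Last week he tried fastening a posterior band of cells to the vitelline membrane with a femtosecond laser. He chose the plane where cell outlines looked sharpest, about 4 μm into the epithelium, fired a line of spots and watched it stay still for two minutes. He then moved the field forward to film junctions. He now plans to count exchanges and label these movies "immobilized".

**Review**

The label is not yet justified, chiefly because of where he focused. During mesoderm invagination, cauterizing 2–5 μm under the surface gives a hold that resists at first and then fails, whereas cauterizing at the contact between epithelium and vitelline membrane gives one that lasts. Presumably the deeper focus fuses the two less well. His band may therefore have slipped out of view, and any continuing exchanges could belong to freely moving tissue. Two quiet minutes cannot exclude this, since both kinds of anchor start out still.

He should repeat the work as follows.

1. Bring the focus to the apical surface, as near the vitelline membrane as possible, even if the outlines look worse there.
2. Take the early-embryo settings as a starting point. These are 1,030 nm at 50 MHz, a 1.1 NA water objective with about 200 mW at its filled back aperture, and 40 ms exposures.
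3. Refocus from spot to spot to stay on the curving contact. The standard row runs anterior to posterior and takes about 12–20 seconds per 150 μm, though he may need another orientation for this movement.
4. Keep the band in view for the entire period of counting, and draw kymographs across each row along the direction of tissue flow.
5. Mark release wherever treated cells rejoin the flow, checking each side separately. Look for tearing too.
6. Count exchanges as occurring under restraint only before that moment.
7. If the band comes free, adjust depth before trying more power.

The depth rule is working knowledge, with no measured failure rates, and it concerns an earlier, shorter movement. Even a correctly placed band may not last through germband extension. He must recalibrate for this stage and confirm attachment embryo by embryo.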